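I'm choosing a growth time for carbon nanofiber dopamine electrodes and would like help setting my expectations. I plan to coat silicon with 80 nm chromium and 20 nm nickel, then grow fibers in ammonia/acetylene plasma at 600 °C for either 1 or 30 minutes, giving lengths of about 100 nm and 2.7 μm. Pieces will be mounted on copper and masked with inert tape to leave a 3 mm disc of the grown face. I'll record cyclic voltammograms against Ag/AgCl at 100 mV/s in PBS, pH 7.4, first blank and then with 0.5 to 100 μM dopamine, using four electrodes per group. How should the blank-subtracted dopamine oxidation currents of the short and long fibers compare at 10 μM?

The long fibers should give a clearly larger blank-subtracted oxidation current at 10 μM. As a rough expectation, think of several times the short-fiber current, and less than the 27-fold ratio of their lengths.

The current has two main parts. One comes from dopamine diffusing in from the bulk solution. At 100 mV/s, the diffusion layer is tens of micrometers thick, much deeper than either forest, so both electrodes collect this current as the same 3 mm disc. It amounts to roughly 0.3 to 0.4 μA at 10 μM. The other part comes from dopamine already adsorbed on the carbon, and this grows with accessible fiber surface. The 2.7 μm fibers offer far more sidewall, so they should give a taller, more symmetric peak, while the 100 nm fibers stay closer to the response of a flat electrode. The shared diffusion current is one reason the ratio falls short of the length ratio.

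You might wonder whether the chromium and nickel contribute, especially under the thin one-minute growth. To upset the comparison, they would have to supply a current rivaling the long fibers' adsorption peak. Any exposed chromium is passivated and transfers electrons poorly, and the nickel largely ends up in catalyst particles at the fiber tips, covered by carbon or oxide. Nickel's catalytic oxyhydroxide forms at potentials well above dopamine's peak near 0.2 V. Even active metal would draw on the same diffusing dopamine as the carbon, so it could not raise that contribution beyond the limit for the disc. The metals' own background currents also appear in the blank. They will not change the ranking.

The long fibers will have a larger capacitive background too, so set your current range accordingly. For the larger dopamine signal at 10 μM, choose the 30-minute growth.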